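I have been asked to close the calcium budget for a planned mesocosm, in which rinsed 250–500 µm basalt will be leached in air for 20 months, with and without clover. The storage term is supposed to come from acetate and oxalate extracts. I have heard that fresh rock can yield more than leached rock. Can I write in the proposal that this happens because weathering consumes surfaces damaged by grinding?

No, I can offer that only as a candidate, since existing glass, carbonate or older products could instead leach, age or become coated. I can say firmly that such basalt yields less after leaching, despite rinsing, so subtracting the fresh value would make my storage term negative. I will extract triplicates with blanks initially, after a few months and finally. If yields drop, I will first try equally leached clover-free controls, for relative effects only. I will list the extracts as operational pools and leave absolute storage unresolved.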